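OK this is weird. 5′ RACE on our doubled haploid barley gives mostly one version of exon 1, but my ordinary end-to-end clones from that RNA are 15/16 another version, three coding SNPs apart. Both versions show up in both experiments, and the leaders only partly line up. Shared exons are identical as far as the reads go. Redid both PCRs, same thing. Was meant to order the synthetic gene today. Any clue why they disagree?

My best bet is two alternative first exons, each with its own promoter, spliced onto the same downstream exons. Your cloning forward primer probably favours one leader, whereas RACE uses an adapter, so 15/16 may just reflect primer bias, which repeating the PCR reproduces. Two near-identical gene copies are the runner-up, since a doubled haploid shouldn't have two alleles.

1. Align your forward primer to both leaders, looking especially for 3′ mismatches or an insertion that lengthens one product. Clone again with a non-overlapping forward primer near the start codon and see whether the ratio shifts.
2. BLAST both versions against Morex and the closest pangenome assembly, looking many kilobases upstream. Two first exons upstream of one gene body support alternative promoters, while two complete loci mean paralogs. Confirm in your line's genomic DNA.
3. Confirm each full transcript with a leader-specific primer, and compare abundance by RNA-seq or efficiency-checked qPCR, since RACE has biases too.

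If you must order today, order both, as both are probably real. If you can only afford one, choose the RACE majority version, though abundance doesn't prove function.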